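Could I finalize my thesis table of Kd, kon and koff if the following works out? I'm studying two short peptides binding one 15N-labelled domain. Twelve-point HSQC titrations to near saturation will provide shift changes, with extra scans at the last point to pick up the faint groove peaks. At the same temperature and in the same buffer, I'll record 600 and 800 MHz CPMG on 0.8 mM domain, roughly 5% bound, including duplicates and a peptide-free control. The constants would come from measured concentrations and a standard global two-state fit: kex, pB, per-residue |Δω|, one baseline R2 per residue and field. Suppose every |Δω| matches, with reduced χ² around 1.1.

Your dispersions register dephasing that the pulse train can refocus, and the titration registers the average shift of whatever is bound. Matching |Δω| values would tie the minor state to the complex, while a flat peptide-free control would exclude millisecond motion in the free domain. Two fields and duplicates also make an accidental fit less likely. To interpret the rates as single-step binding, however, you need the complex to be one state.

The faint groove peaks make me hesitate there. Residual free-to-bound exchange can broaden peaks near saturation, and dilution weakens them, so they may be innocent. But bound conformations interconverting too quickly for CPMG could also be responsible. Both experiments would then see the same averaged bound shift, and about 5% of the extra bound-state relaxation would disappear into your freely fitted baselines. You could get matching shifts and χ² of 1.1 while koff actually combined escape from one conformation with the fraction of time spent in it.

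Getting from pB to Kd and kon also requires the free peptide concentration. At 5% of 0.8 mM, 40 µM is bound. If Kd were 100 µM, only about 5 µM would be free, so a 10% error in total peptide could nearly double or erase it. The fit quality would reveal nothing. Your koff largely escapes this problem because it equals kex times the free domain fraction.

I would finalize after two steps using the planned data. First, fit Kd from the full titration with ligand depletion included, and calculate kon as koff/Kd, giving limits if binding is too tight to resolve. Second, compare each peptide's fitted baselines with the peptide-free R2 values, using residues outside the groove to allow for tumbling and viscosity. If the groove shows no excess, report the two-state constants. If it does, especially at 800 MHz, keep Kd as the overall affinity and label kon and koff as apparent, noting possible exchange within the complex.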